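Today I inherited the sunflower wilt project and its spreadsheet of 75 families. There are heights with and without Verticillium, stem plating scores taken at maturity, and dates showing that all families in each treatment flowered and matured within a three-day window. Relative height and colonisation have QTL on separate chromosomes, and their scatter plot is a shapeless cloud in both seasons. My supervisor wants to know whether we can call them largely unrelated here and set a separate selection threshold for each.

The three-day window is the detail that matters to me. With weeks between early and late families, I would hesitate to infer anything from separate QTL, because both traits could follow developmental speed. Slow families can lose more height while carrying less fungus, which makes the best-looking families a misleading choice. Such a path could also cancel an opposing relationship and leave a flat plot. I would then need to multiply the two traits' correlations with control maturity time to see what timing contributed.

These families develop essentially in step, so that path has next to nothing to work with. I can take the map and the plots at face value, without adjusting for maturity.

I will calculate the plain correlation for each season and bootstrap families to show how large an association remains plausible. Provided the intervals stay near zero, I will describe the traits as largely unrelated in this population. Then I will set the two thresholds and keep families that pass both in both seasons. We will need to continue plating, since height tells us little about colonisation.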